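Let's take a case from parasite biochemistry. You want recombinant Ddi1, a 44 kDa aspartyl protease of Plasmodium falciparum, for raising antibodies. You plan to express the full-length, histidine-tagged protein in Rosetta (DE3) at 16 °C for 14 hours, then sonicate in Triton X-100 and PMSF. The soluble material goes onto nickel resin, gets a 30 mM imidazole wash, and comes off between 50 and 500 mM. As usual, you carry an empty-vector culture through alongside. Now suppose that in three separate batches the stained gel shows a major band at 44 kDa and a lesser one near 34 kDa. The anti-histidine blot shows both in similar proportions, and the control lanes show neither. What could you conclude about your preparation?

Let's start with what each band has to satisfy. The 44 kDa species is the expected size, binds nickel, carries the tag and appears only when the insert is present, so we can reasonably call it full-length Ddi1. The one to think about is the 34 kDa band.

Could it be an E. coli protein? Histidine-rich host proteins do survive a 30 mM imidazole wash, and a few react with anti-histidine antibodies. But such a protein should also come through from the empty-vector culture, where it has even less competition for the resin. We could imagine a host protein induced by Ddi1 expression, or one riding along bound to it, but it would also have to react with the antibody about as strongly, for its mass, as the tagged protein does. That takes two coincidences, whereas a tagged piece of Ddi1 explains the gel, blot and control together.

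Next, can we say how that piece arose? Since Ddi1 is a protease, self-cleavage is tempting, and PMSF would not block an aspartyl enzyme. But PMSF also leaves many host proteases active, and an AT-rich Plasmodium gene can give incomplete products or internal starts, depending on which end carries the tag. Three matching batches would fit any of these. We would need a catalytic aspartate mutant to test self-cleavage, though the answer matters little for immunisation, since the fragment presents Ddi1 sequence either way.

So we can conclude that we reproducibly recover soluble, mostly full-length Ddi1, together with a smaller amount of what is very likely a truncated form that keeps the tagged end and lacks roughly 10 kDa from the other. We haven't shown that it is active or cleaves itself. The preparation is suitable for raising antibodies, and we can exchange the buffer and go ahead without separating the two forms.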